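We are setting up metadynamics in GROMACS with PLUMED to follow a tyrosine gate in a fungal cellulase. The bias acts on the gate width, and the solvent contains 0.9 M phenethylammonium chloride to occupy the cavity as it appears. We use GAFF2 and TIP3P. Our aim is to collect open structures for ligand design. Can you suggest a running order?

Test the solvent before switching on the bias. Driving the gate does nothing to disperse the probes, and charged rings can still gather into stacks at this ionic strength. Your cavity could open with few free molecules available to stabilise it.

1. From an unbiased run, obtain ring-centroid pair distributions and cluster sizes. Look for enduring stacks and a large peak at 0.35–0.6 nm.
2. If you find them, construct an uncharged virtual site at each centroid, with zero Lennard-Jones parameters in its atom type.
3. Under [ nonbond_params ], give only the site–site pair σ = 1.069 nm and ε = 0.0004184 kJ/mol. These correspond to Rmin = 12 Å and ε = 0.0001 kcal/mol, and block close ring contact between probes.
4. Rerun until mixed, and start metadynamics once the peak has gone and the distribution tends to one.

The numbers are borrowed from isoindoline and may need tuning for your amine. They also discourage multiple occupancy, so you could miss openings that require two adjacent probes.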